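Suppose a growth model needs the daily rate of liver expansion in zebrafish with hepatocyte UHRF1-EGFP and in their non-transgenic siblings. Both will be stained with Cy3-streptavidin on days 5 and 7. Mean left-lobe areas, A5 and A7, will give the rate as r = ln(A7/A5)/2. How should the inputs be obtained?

Take transgenic areas from EGFP and sibling areas from Cy3. A traced area equals the true area times the fraction labelled, f, so

measured r = true r + ln(f7/f5)/2.

Siblings stain on both days, but transgenic Cy3 can vanish by day 7, driving the error strongly negative. EGFP gives comparable areas on day 5 and still provides an outline on day 7, although its coverage could slip as well. Check the endpoint outlines against anatomy before fitting, and use anatomical areas throughout if neither label agrees.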